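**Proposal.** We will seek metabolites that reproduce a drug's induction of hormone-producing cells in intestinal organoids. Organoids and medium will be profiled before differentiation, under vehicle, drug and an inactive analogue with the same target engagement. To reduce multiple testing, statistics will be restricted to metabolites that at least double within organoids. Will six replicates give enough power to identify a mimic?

**Review.** Power matters only for candidates that reach the test. Your filter relies on a standing level, which can drop despite vigorous production if losses grow faster.

Immunologists face this with a drug that blocks shedding of the receptor CD16a. Cells in tumours can show less receptor although blood cells show protection, probably because synthesis and internalisation also shift.

In your organoids the extra variable is release into the medium. A secreted mimic could fail the doubling rule at any sample size, and you would conclude that none exists. This is a suspicion for organoids, but in adipocytes a metabolite that goes down inside can reproduce the drug's effect, possibly owing to export.

Six replicates are a reasonable start, subject to pilot variance, once the filter is removed. Test in both directions, correcting for multiple comparisons. Give top rank to metabolites altered by the drug while the analogue leaves them at vehicle levels, even if the change is modest. Reintegrate all candidates in the raw medium data without an intensity cutoff, and move those that rise there to the front of the organoid assays.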